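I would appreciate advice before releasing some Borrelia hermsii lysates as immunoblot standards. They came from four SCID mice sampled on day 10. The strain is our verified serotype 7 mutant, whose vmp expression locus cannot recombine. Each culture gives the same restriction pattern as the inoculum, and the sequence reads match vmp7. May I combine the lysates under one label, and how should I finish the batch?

The detail that matters is that your strain's expression locus cannot recombine. Wild-type B. hermsii changes serotype by copying silent genes into that locus, whether or not the host makes antibodies. With wild type, I would expect most day-10 SCID cultures to contain both founder and variants, and would advise an earlier harvest. Your mutant lacks the process that creates those mixtures, so the matching digests and reads can be taken at face value.

Go ahead and combine the four lysates. Measure total protein in the pool, then run a dilution series on a gel to check that the material is intact. Blot with your serotype 7 antibody to confirm a band of the expected size, and choose a loading amount that gives a clear, unsaturated signal. Freeze single-use aliquots labeled with the strain, serotype, concentration and date, and file the existing typing records with the batch sheet. You have no reason to repeat the collection earlier or to order deep sequencing for these standards.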